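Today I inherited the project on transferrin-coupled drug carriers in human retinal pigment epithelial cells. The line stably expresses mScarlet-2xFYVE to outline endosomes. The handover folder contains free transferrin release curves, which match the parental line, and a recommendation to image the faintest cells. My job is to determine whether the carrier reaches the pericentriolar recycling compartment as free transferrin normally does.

Suppose I see no carrier at the centre. I would blame its design, yet the reporter could have removed the destination. It binds the PI3P needed to supply that compartment, so it can scatter Rab11a just as blocking Vps34 would. The curves cannot reassure me, because transferrin can leave at full speed without the compartment. Faintness is no proof either.

I only know of this probe effect in mouse fibroblasts after about two days of expression, so I need to test our stable epithelial line.

I'll start with a 45-minute load of free transferrin in reporter, parental, mScarlet-only and double C215S cells. I'll stain Rab11a and γ-tubulin and collect stacks that include the space beneath the nucleus. For each cell, I'll calculate juxtanuclear Rab11a over total Rab11a after background subtraction, along with the three-dimensional Manders overlap of transferrin with Rab11a. Both go on plots against reporter brightness.

If no brightness range matches the controls, I'll run the carrier in parental cells and identify early endosomes by EEA1 staining after fixation.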